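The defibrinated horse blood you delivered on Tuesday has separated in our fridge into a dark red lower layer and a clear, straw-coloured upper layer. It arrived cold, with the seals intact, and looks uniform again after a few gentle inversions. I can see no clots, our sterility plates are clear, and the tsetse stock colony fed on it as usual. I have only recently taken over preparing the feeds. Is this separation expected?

Yes, this is entirely expected. Defibrination removes the fibrin that would form a clot, but the red cells are still denser than the liquid around them and settle whenever the bottle stands. The dark layer is the cells and the straw-coloured layer is serum. A clear, pale upper layer is a good sign because it shows that very few cells have burst. With clean plates and normal feeding, you can carry on using it.

The main thing is to remix it every time, so that each cage gets the same proportion of cells and serum:

1. Store the bottles upright at 2 to 8 °C, away from the back wall, where they might freeze accidentally.
2. Look at the upper layer before mixing, since changes are easiest to see then.
3. Invert or roll the bottle gently until no cells remain packed on the bottom. Shaking causes froth and damages the cells.
4. Pour off the day's amount aseptically straight after mixing, and return the stock to the fridge.
5. Swirl that portion again before loading each tray, and warm it to about 35 to 37 °C at the membrane. Discard any warmed leftovers.

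As the blood ages, the serum may turn slightly pink and the cells darker, which is usually harmless. Set a bottle aside if the serum suddenly turns deep red, brown or cloudy, or if you find clots, an off smell or growth on your plates.

If one bottle lasts several feeds, mix it and divide it into sterile single-day portions when you first open it, which limits the chances of contamination. Label them with the batch number, opening date and expiry date.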